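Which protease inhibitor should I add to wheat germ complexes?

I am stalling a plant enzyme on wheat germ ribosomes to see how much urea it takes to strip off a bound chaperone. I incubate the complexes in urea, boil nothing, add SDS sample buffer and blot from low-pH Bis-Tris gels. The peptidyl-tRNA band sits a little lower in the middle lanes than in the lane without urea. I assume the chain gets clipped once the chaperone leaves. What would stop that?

Test for clipping before buying inhibitors. Peptidyl-tRNA can migrate faster after exposure to intermediate urea concentrations, even in SDS, with its protein intact. This is known from one protein system, so check yours. After the urea incubation, treat half of each sample with RNase A and run both halves together. If the digested chains line up at the full-length free-chain position, the dip depends on the tRNA and is no evidence of clipping or unfolding. Just quantify each band where it lies. If they stay uneven, look into incomplete digestion, proteolysis or gel distortion.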